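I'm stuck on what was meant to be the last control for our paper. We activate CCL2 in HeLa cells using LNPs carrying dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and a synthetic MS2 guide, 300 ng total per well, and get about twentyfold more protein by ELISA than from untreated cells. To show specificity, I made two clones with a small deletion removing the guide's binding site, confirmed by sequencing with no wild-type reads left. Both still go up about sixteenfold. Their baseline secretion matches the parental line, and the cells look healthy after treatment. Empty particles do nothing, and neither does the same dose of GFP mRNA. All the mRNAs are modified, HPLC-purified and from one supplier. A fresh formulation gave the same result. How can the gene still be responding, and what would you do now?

My best bet is too much MS2-p65-HSF1. In excess it can activate a promoter without a targeting guide, and CCL2, as an NF-κB target, may be especially susceptible. Neither empty particles nor GFP would reveal this.

Next comes innate sensing of the synthetic guide, which neither control contains. Long synthetic RNAs or their impurities can induce CCL2 in healthy-looking cells. A second binding site or an off-target upstream regulator is less likely.

Run one plate of parental cells and one clone, keeping RNA at 300 ng with GFP mRNA. Alongside GFP and complete SAM, test these:

1. Deliver the activator mRNAs without guide, separately and together. If MS2-p65-HSF1 induces CCL2, cut it to about 1 ng with 133 ng dCas9-VP64 and 166 ng guide. HeLa may need a different ratio, so titrate it alone, taking the lowest dose that gives near-maximal specific induction with non-targeting SAM near baseline. The fallback is dCas9-VPR.
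2. Deliver the guide without activators. Induction implicates the RNA, so get a fresh, HPLC-purified, endotoxin-tested batch with more 2′-O-methyl modification.
3. Deliver complete SAM with a non-targeting MS2 guide of matching chemistry. If this and the others stay flat, suspect another binding site and change spacers.

Measure CCL2, IFIT1 and CXCL8 transcripts at 6 and 24 hours alongside the ELISA. IFIT1 suggests RNA sensing, while CXCL8 alone favours NF-κB activation.

For the paper, most of the twentyfold rise can't currently be attributed to the intended site, and twenty versus sixteen could be clonal variation. Once the background is down, repeat the deletion comparison, normalised to non-targeting SAM. A second guide binding outside the deletion should still work in both clones.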